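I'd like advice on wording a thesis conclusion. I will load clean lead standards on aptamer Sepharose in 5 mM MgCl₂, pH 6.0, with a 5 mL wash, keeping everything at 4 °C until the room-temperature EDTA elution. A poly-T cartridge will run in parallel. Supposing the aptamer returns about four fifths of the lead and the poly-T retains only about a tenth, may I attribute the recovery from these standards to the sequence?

Go ahead and credit the sequence if that is how it comes out. High recovery misleads when unrelated DNA holds lead too, as happens in dilute HEPES, MES or NaCl and in some potassium salines. Your parallel poly-T cartridge answers that objection, since it would be retaining little under identical handling. Cold magnesium chloride with a full wash is already the appropriate procedure. Divide eluted lead by loaded lead for each cartridge, present the two values together, and state that extraction from these standards depends on the aptamer sequence.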